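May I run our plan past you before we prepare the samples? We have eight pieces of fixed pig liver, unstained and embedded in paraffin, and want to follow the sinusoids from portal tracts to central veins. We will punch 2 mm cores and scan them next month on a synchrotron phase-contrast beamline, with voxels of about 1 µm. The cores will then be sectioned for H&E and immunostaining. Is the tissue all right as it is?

Yes, keep it in paraffin. Liver in wax can be troublesome on laboratory scanners, whose limited flux and coherence may fail to bring out the small density differences. On those instruments, if a careful paraffin pilot disappoints, freeze-drying fixed tissue supplies contrast and still allows histology, at the price of shrinkage to about 30% of the original volume.

You are scanning at a synchrotron, where the bright, coherent beam makes unstained wax-embedded tissue a reasonable choice. You have no cause to accept the extra handling and shrinkage.

Punch the cores as planned, avoiding bubbles and cracks, and mount them so they cannot move. Agree the energy and propagation distance with the beamline staff, and reconstruct with their usual phase retrieval. Your sampling should put several voxels across each sinusoid.

Image quality does vary between facilities, so reconstruct the first core straight away and make sure you can track sinusoids through the slices. Then scan the rest, section and stain normally, and use vessels as landmarks to align the slides with the volumes.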